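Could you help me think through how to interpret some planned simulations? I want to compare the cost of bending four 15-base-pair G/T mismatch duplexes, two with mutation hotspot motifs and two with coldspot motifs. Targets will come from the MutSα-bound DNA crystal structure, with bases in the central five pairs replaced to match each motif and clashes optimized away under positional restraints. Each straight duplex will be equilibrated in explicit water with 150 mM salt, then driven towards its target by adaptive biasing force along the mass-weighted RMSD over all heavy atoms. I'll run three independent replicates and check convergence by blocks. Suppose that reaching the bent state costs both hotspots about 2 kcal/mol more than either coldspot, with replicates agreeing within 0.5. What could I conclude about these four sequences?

A gap of 2 kcal/mol is four times the replicate spread and corresponds to roughly a 25- to 30-fold difference in the probability of reaching the bent state. Replicates share their targets, however, so agreement cannot exclude a modelling bias.

The swapped bases might sit artificially, making some targets harder to approach. Yet they make up only about 100 of roughly 600 heavy atoms, and they inherit the crystal backbone. A placement error of 0.5 Å across all of them adds in quadrature, shifting an RMSD of 2 Å by roughly 0.01 Å. Even on a slope of 10 kcal/mol per Å, that costs about 0.1 kcal/mol. The bases also remain free to relax, since only the overall RMSD is biased. Explaining the gap would require gross misplacement in both hotspots, which is unlikely after clash optimization.

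Another concern is that RMSD includes twisting, groove opening and end fraying as well as bending. The large kink should dominate the displacement, though, and the shared flanks should contribute similarly. This mainly means that the cost describes adopting the bound shape as a whole. The same RMSD window should define that state throughout, avoiding the poorly sampled region near zero.

The supported conclusion is that, within this force field, these two hotspot duplexes are about 2 kcal/mol harder to deform into the MutSα-bound shape than these two coldspots. That is consistent with poorer mismatch recognition at the hotspots, although protein-free simulations of four sequences do not establish binding affinities, repair rates or a general rule.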